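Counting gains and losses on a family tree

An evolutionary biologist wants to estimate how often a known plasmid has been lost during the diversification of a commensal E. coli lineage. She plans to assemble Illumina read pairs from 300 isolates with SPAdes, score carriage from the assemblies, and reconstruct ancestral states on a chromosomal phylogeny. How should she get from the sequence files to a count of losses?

Start with how a zero arises. To be scored, a plasmid must survive culture and extraction, enter the reads, enter the graph and emerge in contigs. SPAdes can drop an E. coli plasmid entirely from the last two even when the reads suffice to rebuild it. Since contigs derive from the graph, their agreement is no independent confirmation. One false zero within a clade of carriers then looks like an evolutionary loss.

It follows that zeros must be examined further upstream, in the reads. Remove adapters, trim at Phred 20, run default plasmidSPAdes, and align each bin of contigs to the target with QUAST.

For aligned length A, plasmid length P and bin length B, recall is A/P. Bins often include chromosome, so precision, A/B, also matters. Their harmonic mean is F1 = 2A/(P + B), and at least 0.95 counts as a reconstruction.

This restores about half of the missing plasmids but misses others, so retain the original positives and map the remaining isolates' reads to the target. Code nearly complete coverage including plasmid-specific regions as likely carriage. Count losses with zeros assigned only where those regions are uncovered despite good chromosomal depth, leaving ambiguous tips as missing data.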